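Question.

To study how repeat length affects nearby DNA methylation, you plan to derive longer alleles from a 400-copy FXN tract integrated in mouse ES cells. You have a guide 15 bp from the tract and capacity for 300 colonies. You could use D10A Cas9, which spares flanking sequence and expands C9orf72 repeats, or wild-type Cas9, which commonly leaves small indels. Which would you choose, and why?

Model answer.

The case for the gentler enzyme assumes that a result transfers between repeat motifs. It may not, because the same lesion can have different repair outcomes at different repeats. Here, nicking may yield no FXN expansions, for unknown reasons, leaving intact flanks but no length series to study.

I would choose wild-type Cas9. One adjacent break leaves most FXN tracts unchanged and can add 100–240 repeats in about 3% of clones. Since the evidence is limited and mixed across labs, I would check this in a small nuclease-versus-nickase pilot.

I would electroporate two million cells with 120 pmol of protein and 230 pmol of guide, screen by PCR, and confirm gains and flanks by long reads. Cut but unexpanded siblings would control for any effect of indels on methylation.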